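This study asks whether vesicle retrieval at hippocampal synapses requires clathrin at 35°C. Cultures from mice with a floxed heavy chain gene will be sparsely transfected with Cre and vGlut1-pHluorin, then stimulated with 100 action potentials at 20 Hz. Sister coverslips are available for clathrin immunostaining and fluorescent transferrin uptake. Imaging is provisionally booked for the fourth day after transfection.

A hasty analysis would mistake normal retrieval alongside blocked transferrin uptake for clathrin independence. With a quarter of clathrin remaining, uptake is largely lost while retrieval can persist. Near an eighth, retrieval can collapse even in warm cultures.

We will therefore sample daily until somatic staining, background-subtracted and divided by that of untransfected neighbors, reaches 10% or less. We will plot uptake and the initial slope of peak-normalized pHluorin decay against this value. Because published findings conflict, the plot must establish our own threshold. Preserved retrieval will indicate only tolerance of the loss achieved.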